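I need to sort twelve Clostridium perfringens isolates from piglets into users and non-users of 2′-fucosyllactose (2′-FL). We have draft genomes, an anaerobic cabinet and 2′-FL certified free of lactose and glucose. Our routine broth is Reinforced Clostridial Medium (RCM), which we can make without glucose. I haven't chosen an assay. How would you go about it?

False positives from contaminating sugars would ordinarily be the first concern, but your certificate covers the likely ones. The harder part is that "non-user" describes an organism, whereas any assay observes an organism together with its surroundings. Unless you vary the surroundings, you cannot tell which of the two produced a blank result.

If you simply added 2′-FL to your routine broth, you could misfile all twelve, even with excellent growth on glucose. This species can level off in RCM regardless of added 2′-FL, yet consume the sugar in yeast-Casitone medium. Nobody has established why.

So use both from the outset. Yeast-Casitone contains 10 g/L Casitone and 2.5 g/L yeast extract, with bicarbonate, cysteine, salts, haemin and vitamins. In each medium, set up 1% 2′-FL, glucose, no-sugar and uninoculated tubes, and follow them for 48 hours. Then assess residual 2′-FL by thin-layer chromatography, whatever the curves show. A user is an isolate that depletes it and gives extra growth or acid in either medium.

Search the genomes of any negatives for an intact GH95 fucosidase. Check both for a signal peptide and for a fucosyllactose transporter, and reserve further media for isolates having the gene plus at least one of these.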